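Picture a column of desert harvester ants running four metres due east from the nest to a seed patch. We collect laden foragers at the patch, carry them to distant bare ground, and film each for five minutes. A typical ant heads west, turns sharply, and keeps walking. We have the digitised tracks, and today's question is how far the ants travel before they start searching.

A rushed analysis can start the search one segment too early when ants come from a bent route. There, the first sharp turn may be a switch to the next leg, even on strange, unmarked ground, so we would test the headings that follow it.

But our column runs due east all the way. These ants have no second leg to switch to, and the conventional criterion is reasonable. Mark each ant's first sharp turn as the start of search, measure its distance from release, and report the mean and spread.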